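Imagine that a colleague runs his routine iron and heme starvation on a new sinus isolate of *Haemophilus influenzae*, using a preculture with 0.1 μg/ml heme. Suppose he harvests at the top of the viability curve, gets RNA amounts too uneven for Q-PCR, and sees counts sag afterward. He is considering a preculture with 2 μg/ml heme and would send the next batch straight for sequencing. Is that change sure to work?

No, not with an untried isolate, although it is the right change to make. His routine fails in some strains because the preculture has too little heme: RNA is already unreliable at the top of the curve, so harvesting just ahead of the sag rescues nothing. In such strains, 2 μg/ml preserves viability and gives consistent transcripts while regulation remains evident. The amount needed may differ with the strain or medium, however, and his extraction could also be contributing.

The weak point in his proposal is going straight to sequencing. He should first starve three independent cultures from each preculture level, plating every half hour until at least 40 minutes after the final harvest. Each RNA time point needs a yield, a spike-in recovery and a *tbp1*/*gyrA* ratio, compared with a replete control.

Variable recovery calls for a better extraction or more input. Good recovery with continued scatter calls for trying more preculture heme or shorter starvation. He should sequence only when the RNA is consistent, using the lowest heme level that achieves this with clear regulation.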